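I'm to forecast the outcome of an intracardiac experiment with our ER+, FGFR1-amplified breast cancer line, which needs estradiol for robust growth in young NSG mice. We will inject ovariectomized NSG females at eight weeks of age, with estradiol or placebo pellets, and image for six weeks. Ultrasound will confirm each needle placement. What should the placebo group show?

Missed injections could mimic poor growth, but ultrasound covers that. I am also treating a hormone requirement as portable between experiments, which can fail when the host's physiology differs. Mice over a year old can grow such cells in body and brain without estradiol, even after ovariectomy, for reasons unknown. A forecast from young mice would badly understate their systemic disease.

That error needs an aged host, however, and mine will be just fourteen weeks old at the end. Our existing knowledge applies directly.

I'll predict little extracranial growth on placebo, with little head signal over these six weeks, against more frequent and faster disease on estradiol. We can run the two groups with our usual imaging schedule and endpoints.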